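Heat shock genes can switch on in tissue being digested on ice. I hadn't expected that from my reading on RNA sequencing. Cold slows transcription, but cells still register being pulled apart, so the supposedly quiet baseline overstates how stressed they were in the animal.

I also read about BeHAPe cells, a line used for sodium channel recording. Pipetting makes their membranes bulge, probably because of an unintended mutation, and electrodes then seal badly. The common thread is that separating cells alters them before anyone measures them.

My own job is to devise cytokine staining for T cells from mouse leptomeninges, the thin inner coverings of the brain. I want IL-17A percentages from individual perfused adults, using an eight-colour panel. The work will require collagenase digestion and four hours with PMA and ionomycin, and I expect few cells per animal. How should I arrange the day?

If I separate the cells first, they will enter a demanding assay still reacting to the separation. My digest resembles the cold dissociation, and my pipetting supplies the shear. I could lose scarce cells, leaving noisy percentages, with a bias in either direction if some subsets die preferentially. I can't simply keep everything chilled, since cytokine production needs warmth.

For the adjacent dura, the advice is to stimulate intact tissue and digest afterwards, which reportedly gives substantially better viability. That comes without numbers or a tested mechanism, so for leptomeninges it is only a lead. I'll give whole pieces 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A for four hours at 37°C, then digest for 30 minutes. Matched pieces will get the reverse. I'll keep stimulation first if it delivers more live CD4+ cells with signal clearly above a brefeldin-only control.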